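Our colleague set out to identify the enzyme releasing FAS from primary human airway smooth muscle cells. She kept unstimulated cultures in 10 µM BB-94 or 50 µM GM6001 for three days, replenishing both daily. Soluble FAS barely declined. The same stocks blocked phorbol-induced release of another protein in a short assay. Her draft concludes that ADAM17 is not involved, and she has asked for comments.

The conclusion needs a genetic test. Both compounds can have little effect on days of constitutive shedding that nevertheless falls clearly when ADAM17 is depleted. Generous dosing and replenishment do not remove this risk. Her phorbol control shows that the stocks block acute cleavage of another substrate, which does not establish that they blocked FAS cleavage. The discrepancy is unexplained and thinly documented, so her own cells must settle it.

She should select cells carrying each of two independent lentiviral ADAM17 shRNAs, with untransduced, empty-vector and non-targeting controls. She should then collect medium for 72 hours, confirming depletion at the start and finish. Using soluble FAS per cell, the reduction is 1 − (knockdown ÷ non-targeting). At least three biological replicates and two isolates are needed.

Alongside this, she should compare adenoviral TIMP-1, TIMP-2 and TIMP-3 with empty virus, measuring caspase-3 because TIMP-3 can kill smooth muscle cells. Suppression confined to TIMP-3 would fit ADAM17.

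If both shRNAs lower release, her conclusion reverses. She can dismiss a major role only if strong depletion leaves release unchanged, with an interval excluding a meaningful decrease.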